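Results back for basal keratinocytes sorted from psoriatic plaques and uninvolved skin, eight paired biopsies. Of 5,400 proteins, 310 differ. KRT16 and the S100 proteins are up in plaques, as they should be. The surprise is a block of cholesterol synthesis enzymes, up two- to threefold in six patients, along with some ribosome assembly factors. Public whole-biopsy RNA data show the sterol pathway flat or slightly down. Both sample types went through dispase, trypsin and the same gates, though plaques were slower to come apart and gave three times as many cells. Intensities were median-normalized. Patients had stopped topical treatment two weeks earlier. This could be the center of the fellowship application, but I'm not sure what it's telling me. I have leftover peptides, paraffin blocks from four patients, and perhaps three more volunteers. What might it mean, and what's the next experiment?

My best bet is that this is real and reflects the growth program of plaque basal cells. Dividing keratinocytes need membranes and ribosomes, and mTORC1, which is active in psoriasis, promotes both SREBP-driven sterol synthesis and ribosome assembly. The RNA data don't contradict you, since whole biopsies are heavily weighted toward suprabasal cells, which make barrier cholesterol and could mask a basal increase.

The main alternative is handling. Longer warm digestion in lipid-free medium can activate SREBP2, although an extra few minutes is unlikely to triple enzyme abundance. Extra hours would concern me. The same gate may also capture more transit-amplifying cells in plaques.

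Stain the paraffin blocks next, because they bypass dissociation. Choose two of your strongest hits, such as HMGCS1 and FDFT1 if they changed, and co-stain for Ki-67. Put plaque and uninvolved sections on the same slide and score basal and suprabasal layers separately, blinded, with patients as replicates. A basal rise with a suprabasal fall would explain both datasets. A rise in Ki-67-negative basal cells too would suggest more than proliferation, making a stronger fellowship story.

Meanwhile, plot each patient's fold change against digestion time and MCM or PCNA abundance, and check the two exceptions for statin use and biopsy site. Use leftover peptides for targeted MS of five or six enzymes at matched loading, which checks quantification but cannot exclude handling.

Save the volunteers until the staining is back. If it agrees, measure labeled acetate incorporation into sterols in short explant incubations, sorting basal cells afterward and adding rapamycin if tissue allows. If it doesn't, split each biopsy between immediate freezing for basal layer microdissection and time-matched dissociation. For now, pitch the aim as testing whether psoriasis shifts sterol synthesis toward the basal layer.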